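When does "it made no difference" deserve to be believed?

Researchers sorting the fungus *Trichoderma reesei* for better enzyme secretion can find that improved variants look just like their parent as young germlings. The advantage can emerge after about three days of induction, probably because protein processing limits output only when secretion is heavy.

An antifungal that blocks unsaturated fat production can seem useless against *Cryptococcus neoformans* in air, yet inhibit it at the carbon dioxide level of tissue. The gas possibly alters the fungal membrane.

In both, the convenient test leaves out the circumstance that makes the difference count.

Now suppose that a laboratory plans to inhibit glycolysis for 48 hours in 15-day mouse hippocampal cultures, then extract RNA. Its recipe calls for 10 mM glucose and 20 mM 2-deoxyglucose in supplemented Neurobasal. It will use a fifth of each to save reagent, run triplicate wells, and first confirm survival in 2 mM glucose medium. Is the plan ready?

That preliminary check corresponds to the germling sort or the plate in air, with the inhibitor as the missing circumstance. It will probably pass, understating the need for glucose, and RNA from dying cultures could then be read as metabolic adaptation.

The fungi can't tell us which concentrations work. That is a fact about these neurons: at one part glucose to two of inhibitor, death increases as the mixture is diluted, despite the smaller dose. The cause is unproven and the threshold uncertain.

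The laboratory should return to 10/20 mM, which can spare survival, and test any dilution as a complete mixture. Each needs a control with equal glucose and mannitol replacing the inhibitor. Only a mixture with no excess dead nuclei beyond 48 hours, across independent preparations, should go forward.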